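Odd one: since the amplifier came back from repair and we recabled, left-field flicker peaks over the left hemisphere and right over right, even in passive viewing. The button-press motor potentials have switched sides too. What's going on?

Your left and right channels are almost certainly swapped. Visual responses can sometimes peak ipsilaterally because of cortical geometry, but that wouldn't also flip the motor potentials. There are three places to look, likeliest first:

1. The leads or connector bundles were crossed during recabling. Trace them against the manufacturer's pinout and reconnect them.
2. A different channel map was loaded when the amplifier was reinstalled. Compare the workspace and a recent file header with ones from before the repair, and restore the original.
3. The repair changed the internal wiring, or a replacement adapter has a different pinout. Try a known good adapter, and contact the repairer if the swap persists.

The quickest test is to put the cap on someone, tap C3 gently and see which trace responds. If C4 jumps, follow the lead. The wrong socket means cabling, while the correct socket points to the software or amplifier. Test every electrode and record the mapping before changing anything, because it may not be a perfect mirror.

Your recordings should be recoverable. Relabel copies of every file since the repair and rerun preprocessing, checking the reference, mastoids and EOG too. If the labels are right, a leftward eye movement makes F7 go positive relative to F8, which lets you verify each session. Once it's fixed, label and photograph the connections.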